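Dear student,

A tool earns the word "specific" among the cells on which it was tried, and may select others elsewhere.

Immunologists meet this when they use bacterial capsule sugars to find the B cells that recognise them. Unrelated B cells light up too, probably because another receptor grips the sugar, and the tally comes out high.

They meet it again in mouse colon, where markers that serve for dendritic cells in small intestine also collect certain macrophages. The mixture's behaviour is ascribed to dendritic cells, unless further markers separate the two.

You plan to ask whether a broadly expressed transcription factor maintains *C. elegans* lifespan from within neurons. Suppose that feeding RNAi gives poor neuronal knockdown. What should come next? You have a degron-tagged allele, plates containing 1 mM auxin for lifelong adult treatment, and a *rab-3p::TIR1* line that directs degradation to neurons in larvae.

The degron is sensible, but you would be carrying a larval credential into old age. As with those stains, whatever else gets selected will be counted as the target. Your promoter is the probe, and any other tissue making TIR1 is the stray B cell or macrophage. You could overstate the neurons' importance, and no later gating can undo a lost protein.

Neuronal *rab-3* transgenes can start expressing in intestine around adult day 5. I therefore suspect your line, though it may differ. Before scoring survival, measure the tagged protein in neurons and gut on days 1, 5 and 10, with and without auxin. If gut levels fall, also test intestine-directed degradation. A similar lifespan effect would leave neurons, intestine or both as candidates.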